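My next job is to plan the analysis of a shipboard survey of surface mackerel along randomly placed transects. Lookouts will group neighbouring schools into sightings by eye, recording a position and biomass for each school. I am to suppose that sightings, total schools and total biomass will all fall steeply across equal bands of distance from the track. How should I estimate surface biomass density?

The grouping by eye makes me pause. When sightings thin out but the schools and biomass in each band hold steady, as they do in aerial tuna work, a detection correction can add fish that were counted all along.

Here, though, the totals fall too. Calling five schools one sighting still leaves five schools and all their weight, so regrouping cannot produce that loss. Random placement also means that I have no reason to expect more mackerel beside the track than away from it. I can read the decline as fish going unseen.

I will trim the sparse tail at distance w and fit candidate detection functions, allowing for sighting size and sea state. After checking the fit, I will divide each sighting's biomass by its estimated detection probability, add the results, and divide by 2wL, where L is the distance steamed. That assumes surface schools on the track are seen before they react to the ship. Resampling transects will supply the interval. For this survey, I will model detection as usual.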